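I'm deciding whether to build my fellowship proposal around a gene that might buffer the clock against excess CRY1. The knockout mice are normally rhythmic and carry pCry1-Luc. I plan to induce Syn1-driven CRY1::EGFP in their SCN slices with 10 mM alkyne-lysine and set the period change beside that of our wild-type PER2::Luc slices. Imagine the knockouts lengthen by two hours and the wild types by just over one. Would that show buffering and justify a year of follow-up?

I could get exactly that result if the gene did nothing. Ordinary pCry1-Luc slices lengthen by about two hours at this dose, against a little over one for PER2::Luc. Going down to 1 mM would look even more persuasive and be just as misleading, since pCry1-Luc gains about an hour there while PER2::Luc stays put. Whether that comes from the reporter, the background or CRY1 expression is unsettled, but my comparison mixes all three with the knockout.

What I need most is wild-type pCry1-Luc littermates. I'll run them alongside the knockouts with one virus batch, using vehicle, 1 mM and 10 mM, and cut additional high-dose slices to cover rhythms lost to damping. I'll measure each slice's period change and read CRY1::EGFP on one fixed day after induction, because a later reading would be brighter anyway. If I want to use PER2::Luc numbers too, that line has to join the same run.

I'll build the proposal around buffering only if the knockouts lengthen more than their own littermates at comparable CRY1 signal.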